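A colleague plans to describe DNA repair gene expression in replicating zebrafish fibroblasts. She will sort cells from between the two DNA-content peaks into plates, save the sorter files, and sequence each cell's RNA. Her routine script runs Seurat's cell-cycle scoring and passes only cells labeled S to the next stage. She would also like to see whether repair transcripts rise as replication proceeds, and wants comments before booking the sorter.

The change that matters most is to remove the filter on S labels. In CBMS1 mouse embryonic stem cells grown in 2i/LIF, DNA-verified S-phase cells scored alone are mostly called G1. The few S calls mark early S, and the few G2/M calls mark late S. Human hTERT-RPE1 cells receive fewer false G1 calls, but their late-S cells are also called G2/M. In those systems, her script would discard real S-phase cells, including the late ones she needs. Zebrafish fibroblasts cannot be assumed to behave identically, so I recommend this sequence.

First, she should record DNA content for every well of a plate sorted like the real experiment, map the human marker symbols to zebrafish genes, and run her usual scoring.

Second, she should inspect the clearly mid-S cells. Seurat assigns G1 whenever both scores are negative, without consulting any G1 markers. Frequent G1 calls in those wells mean that her sample is affected, and the first thing to try is assigning phase from the recorded DNA content.

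Third, for the progression question, one workable approach is to sequence DNA and RNA from the same fibroblasts. She would call replicated regions by copy number against G1 controls, leaving out abnormal chromosomes; in mammalian cells, X is excluded too. She would then fit each gene's log expression against percentage replication with a generalized additive model. Settings that work in the mammalian lines are about four million DNA reads per cell, 40–80 kb bins, cells that are 10–90% replicated, and a false discovery rate cutoff of 0.01–0.05.

Fourth, she should validate the resulting markers in independent zebrafish fibroblast data. Borrowing a list is unsafe, since progression markers do not transfer between CBMS1 and hTERT-RPE1.

I recommend booking the sorter with index recording switched on and the label filter switched off.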